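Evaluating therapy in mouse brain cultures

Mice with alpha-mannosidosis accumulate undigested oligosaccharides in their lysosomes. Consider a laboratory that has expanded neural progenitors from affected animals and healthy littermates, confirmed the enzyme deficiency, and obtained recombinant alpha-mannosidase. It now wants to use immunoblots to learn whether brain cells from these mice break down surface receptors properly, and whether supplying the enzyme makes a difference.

Most workers would first follow EGFR loss in the progenitors. Both choices can hide a defect, because storage disease neurons may clear EGFR yet retain the lipid-raft receptor CAR, while progenitors clear both. Differentiate the cells, then stimulate each receptor separately in healthy, affected and enzyme-treated neurons, using EGF for EGFR and canine adenovirus type 2 fiber knob protein for CAR. Express each receptor-to-actin ratio as a percentage of baseline. Judge rescue on whichever receptor persists. This pattern rests on limited human-cell evidence, so test it afresh in mice, first confirming that healthy neurons lose both receptors.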